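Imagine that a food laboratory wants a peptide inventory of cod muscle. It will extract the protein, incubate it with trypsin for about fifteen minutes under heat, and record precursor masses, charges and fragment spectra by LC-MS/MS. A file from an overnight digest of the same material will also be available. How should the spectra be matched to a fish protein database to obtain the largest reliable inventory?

The procedure follows from how candidates are made. A protein with n internal trypsin sites has n + 1 fully cut products and n + 1 − k possible products that retain k sites. The software lists these only for k up to its missed-cleavage limit. For a protein with 20 sites, a limit of two gives 21 + 20 + 19 = 60 candidates before size filtering, while five gives 111.

The vial can contain any of the products, but only listed candidates get scored. Results obtained at the usual limit of two therefore cannot reveal peptides with three or more uncut sites. Raising the limit admits them, at the price of more opportunities for chance matches. Counting peptides at a fixed false discovery rate (FDR) captures both effects.

For brief, hot digests of formic acid/acetonitrile extracts from Gram-negative bacteria, the balance strongly favors five, which typically returns two to three times as many peptides. For fish muscle the balance is not established, so determine it as follows.

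1. Open the mass range to 6,000 Da, with length and charge ranges to suit, so that other filters do not remove the added candidates.
2. Calculate M = z × (m/z − 1.0073) for all fragmented precursors, including unmatched ones, and plot the masses for both digests. A much larger fraction above 3,000 Da in the fast digest points toward incomplete cleavage without proving it. An average charge around 3+ cannot clear the digest.
3. Search representative runs at limits of two, three, four and five, all at 1% FDR and otherwise identical. This is the deciding step. Extend the series if counts are still increasing.
4. Take a large increase as evidence of incomplete cleavage. Longer digestion, such as 60 minutes at 50°C, is the first change to try, but run it beside the present digest because it may not help.

Build the cod inventory with the higher limit if it identifies substantially more peptides, and with two if the count is unchanged or smaller.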